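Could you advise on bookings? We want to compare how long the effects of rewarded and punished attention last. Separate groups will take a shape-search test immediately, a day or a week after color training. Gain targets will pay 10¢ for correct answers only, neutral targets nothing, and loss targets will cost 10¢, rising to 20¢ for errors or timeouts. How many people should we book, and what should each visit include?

Repeated unpaid testing could wear away the learning, but your separate groups avoid that.

The bookings depend more on a condition in which people lose either way, and lose less by attending. Cutting one's losses is a benefit, and behavior that brings a benefit tends to grow. Your gain and loss colors each offer 10¢ for success over failure. They are likely to start with similar capture, probably because both were reinforced. If they then faded together, you would report that punishment lasts as long as reward, perhaps having measured the decay of reward twice.

Build the first visit around a different schedule. Provide a $10 balance and 600 trials with an 800 ms deadline. No error or timeout should change the balance. A correct answer to the loss color should subtract 10¢ eight times in ten and add 10¢ otherwise, with those proportions swapped for gain. Although ignoring loss targets would then pay best, people answer most of them. Have the program choose whichever color has been answered correctly least often, which means roughly 20% more loss trials than gain trials.

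About 45 people only narrowly reveal these effects, so book well above that per delay. Loss capture may be absent from the outset, leaving nothing to decay. Reserve a few minutes after each person's test to ask why their balance changed, and check for intentional skipping by comparing loss capture between those who do and don't mention color.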